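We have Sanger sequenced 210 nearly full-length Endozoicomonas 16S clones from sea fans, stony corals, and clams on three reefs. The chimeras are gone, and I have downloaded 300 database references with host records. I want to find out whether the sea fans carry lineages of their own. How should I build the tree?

Sort by copy type first. One Endozoicomonas genome can carry divergent 16S copies, so pooling can split one symbiont into several apparent lineages. Align everything with individual copies from complete genomes, and find recurring blocks that distinguish copies within strains. Use these to classify both clones and references, setting ambiguous sequences aside. Analyze one type at a time, allowing for perhaps a third to fall outside the dominant one.

Realign, then infer likelihood, parsimony, and Bayesian trees. These can disagree on about two-thirds of splits, so claim sea fan specificity only for clades that all three recover.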